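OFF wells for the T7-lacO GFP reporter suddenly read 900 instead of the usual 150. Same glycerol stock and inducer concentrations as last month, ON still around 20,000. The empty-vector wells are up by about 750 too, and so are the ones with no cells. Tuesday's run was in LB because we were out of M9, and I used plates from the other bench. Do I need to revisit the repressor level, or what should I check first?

Leave the repressor alone. The extra 750 appears even without cells, so it is background, almost certainly from LB, which fluoresces in the GFP channel. Subtract each run's own cell-free blank and your OFF should be back at its usual value.

The different plates could contribute too. To check, read fresh LB and M9 in both plate types at your usual settings. Go back to M9 and your usual plates for comparisons with last month, since LB also changes growth and the higher background makes small OFF signals noisier.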